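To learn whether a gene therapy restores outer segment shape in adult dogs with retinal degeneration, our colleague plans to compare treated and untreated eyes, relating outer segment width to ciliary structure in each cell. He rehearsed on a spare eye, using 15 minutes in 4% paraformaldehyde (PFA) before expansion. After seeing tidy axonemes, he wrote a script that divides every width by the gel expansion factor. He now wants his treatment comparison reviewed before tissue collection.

Lengthen the fixation before collecting any study eyes. Brief fixation lets canine outer segments break and swell irregularly even when axonemes look tidy. That distortion could imitate disease or conceal rescue, and dividing by a single factor cannot undo it. Process both groups as follows.

1. Dissect away the cornea, lens and vitreous. Keep each eyecup in 4% PFA for 3 hours and afterward in 2% PFA for 24 hours.
2. Only then take 5 mm punches and free the neural retina from the pigment epithelium. Use unfrozen material, because cryosections can carry mild damage that would confuse a shape measurement.
3. Incubate overnight at 37°C in 2% acrylamide with 1.4% formaldehyde for anchoring.
4. Soak in initiator-free monomer solution for 90 minutes. Polymerize with initiators for 45 minutes on ice, then 60 minutes at 37°C.
5. Heat in SDS buffer at 95°C for 90 minutes, without shortening this step. Expand and stain.
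6. Inspect rhodopsin and cone arrestin for breaks and swelling. An unexpanded section from the same eye helps distinguish degeneration from expansion damage.
7. Assess scale separately. Final gel diameter divided by initial diameter should be near 4.2. The connecting cilium's acetylated tubulin width divided by 201 nm should be near 3.8. That reference is from mice and assumes a conserved width, so treat it cautiously in diseased cells.
8. Make sure centrin appears within the axoneme and CEP290 around it.

The added fixation should preserve outer segments better without detectably sacrificing expansion or moving those ciliary markers. Its support is limited and based on appearance, however, so it does not guarantee exact outer segment dimensions. Equal antibody brightness is also unproven, and any weak label deserves a test under both schedules on matched spare tissue. He should estimate the treatment effect only after both groups pass the preservation and scale checks.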